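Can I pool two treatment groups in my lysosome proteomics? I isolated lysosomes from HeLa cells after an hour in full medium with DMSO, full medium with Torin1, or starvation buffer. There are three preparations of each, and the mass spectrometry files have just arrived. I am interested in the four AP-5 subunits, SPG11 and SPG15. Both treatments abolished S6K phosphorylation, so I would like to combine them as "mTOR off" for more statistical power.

Keep them separate, because these six proteins should move in opposite directions and pooling could cancel both effects. Expect starvation to enrich them on lysosomes and Torin1 to deplete them below the DMSO level.

Your blot reports kinase activity, while the kinase's location may matter more here. Starved lysosomes let go of mTORC1. Torin1 holds it on the membrane, possibly obstructing other proteins that rely on the Rags.

Normalize each preparation to several resident lysosomal membrane proteins, such as LAMP1 and LAMP2. Within each replicate, calculate starvation/DMSO and Torin1/DMSO for every subunit. Look for all six rising in the first ratio and falling in the second. Then inspect mTOR and RAPTOR, which should fall with starvation and persist or rise with Torin1.

Do not discard a subunit because it is missing only in the drug samples, since it may have dropped below detection. Check whole-cell lysates to distinguish relocation from degradation.

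Even a perfect mirror image would only suggest competition. Direct binding of this complex to the Rags has not been proven.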